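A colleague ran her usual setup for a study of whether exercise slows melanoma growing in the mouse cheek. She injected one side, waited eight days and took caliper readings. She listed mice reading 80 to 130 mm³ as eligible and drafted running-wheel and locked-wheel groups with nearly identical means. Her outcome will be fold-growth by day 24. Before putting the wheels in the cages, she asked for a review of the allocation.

Most people would first have someone repeat the readings blind and average the two sets. That reduces random error but leaves the main problem intact. A small cheek tumor is buried in muscle, and the calipers measure both, so her eligible mice may include some with almost no tumor. Equal means do not establish equal burdens.

The outcome suffers too. If a tumor of 25 mm³ read as 100, that baseline error alone would cut its apparent fold-growth to a quarter. Calipers also tend to underestimate large cheek tumors, which compresses the ratio further.

I recommend redoing the allocation as follows.

1. Scan all injected mice, including those left off her list. Cone-beam CT with 0.2 mm voxels needs no contrast and can take five mice at once.
2. Use the healthy cheek as the reference, since tumor and muscle look alike on CT. Have software threshold teeth and bone, straighten the head and register it to its mirror image.
3. Subtract the healthy side, filter the excess-thickness map and sum its volume, correcting for voxel sizes changed by warping.
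4. Check the overlays and confirm that growth is one-sided. Rescan some repositioned mice for repeatability, and measure tumor-free cheeks blind with both methods to find their floors.
5. Choose a new entry size above the imaging floor, expecting that enrollment may come later. Randomize within blocks of CT volume.
6. Scan again at the endpoint, and calculate fold-growth only from imaged baselines well above rescan error.

If she cannot scan, she should randomize all mice on one fixed day, drop fold-growth and compare later absolute volumes, hiding group and previous values from the measurer.

That fallback is untested, and support for CT is limited, with absolute accuracy unconfirmed. Plotting the caliper-minus-CT difference against size throughout will show how the two compare in her melanoma model.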